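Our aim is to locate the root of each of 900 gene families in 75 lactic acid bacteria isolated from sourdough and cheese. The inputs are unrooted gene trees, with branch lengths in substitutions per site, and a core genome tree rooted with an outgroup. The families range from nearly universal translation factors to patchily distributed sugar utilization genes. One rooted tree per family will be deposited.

**Initial roots.** We will use minimal ancestor deviation (MAD), minimizing the root mean square of 2d(a,i)/d(i,j) − 1. Here i and j range over leaf pairs, a is their ancestor given the proposed root, and d is distance along the tree.

**Final roots.** Reconciliation with the core genome tree will supply transfers per leaf. MAD roots will stand above approximately 0.05, or 0.1 where trees are almost free of error. Parsimony is unsuitable there at either default or tuned costs, since reconstruction errors misplace its roots and abundant transfer shifts them tipward. All other families will be rooted by parsimony with loss/duplication/transfer weights of 1/2/5. The higher transfer weight gives better roots than 1/2/3 even where exchange is common.

**Validation.** For widespread families, the size ratio of the smaller to the larger root clade should approximate the species tree's, unless transfers often cross the deepest split. Ratios clustered near zero will prompt review.

**Limitations.** That ratio is only an indirect check. Departures from a clock degrade MAD, and our weights are not known to improve event counts.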